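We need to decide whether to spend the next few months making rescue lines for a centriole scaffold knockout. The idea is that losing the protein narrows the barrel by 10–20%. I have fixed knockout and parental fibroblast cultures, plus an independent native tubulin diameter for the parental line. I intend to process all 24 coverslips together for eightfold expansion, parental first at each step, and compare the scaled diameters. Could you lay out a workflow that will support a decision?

Your processing order could create the phenotype. Methacrolein anchoring works best within about 7–10 minutes, and a coverslip that waits until minute 20 can yield centrioles roughly 15% narrower. After hours, they expand only about fivefold in an eightfold gel. Scaling by gel size cannot correct this, because the restriction is local.

1. Work in small batches containing both genotypes. Give every coverslip the same 8 minutes in 0.1% (v/v) methacrolein at 37 °C, before and apart from gelation.
2. Draw off the solution on time and rinse three times with PBS, 5 minutes per rinse.
3. Cast gels from 34% sodium acrylate, 12% dimethylacrylamide, 10% acrylamide, 0.0001% bisacrylamide and 1% NaCl in PBS, with APS and TEMED at 0.15% each. Let them set at 37 °C for 1 hour, and use one acrylate batch throughout.
4. Heat them at 85 °C for 1.5 hours in 50 mM Tris (pH 6.8), 200 mM SDS and 200 mM NaCl.
5. Wash and swell the gels, stain them, swell them again and record each expansion factor.
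6. Validate on about 20 end-on parental centrioles, measured at a fixed position along the barrel. Local expansion is their mean diameter divided by your native value for the same marker, and it should match the gel factor. Staining should be continuous, and two concentric structures should keep their diameter ratio.
7. If validation fails, test anchoring at 3, 7, 10 and 20 minutes, since underdoing it also narrows rings. Then tune denaturation, selecting for agreement with the gel.
8. Once it passes, divide diameters by their own gel's factor and compare genotypes across independent preparations.

The recommended timing comes from sparse evidence, and a centriole missing a scaffold might expand differently. If the narrowing persists, confirm it in unexpanded knockout cells before committing to the rescue lines.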